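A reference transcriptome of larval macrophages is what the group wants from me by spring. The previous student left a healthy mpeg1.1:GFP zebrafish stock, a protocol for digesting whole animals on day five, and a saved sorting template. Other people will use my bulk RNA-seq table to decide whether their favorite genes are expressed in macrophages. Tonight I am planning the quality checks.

Most people would first remove autofluorescent events and rerun the sorted sample to confirm that it is green. That would tell me little about identity. By day five, *mpeg1.1* is also transcribed by NK-like cells, dendritic-like cells, metaphocytes and neutrophils, so they would all count as pure.

Even modest carryover matters. If they supply a tenth of the RNA, a gene fiftyfold higher in them reads at 0.9 + 0.1 × 50, or about six times its macrophage level.

Instead, I will require a second macrophage reporter, red *mfap4*, with gates drawn from nontransgenic, single-color and fluorescence-minus-one controls. Since its specificity here is uncertain, I will assay double-positive, GFP-only and total green fractions for *eomesa*, *flt3*, *cldnh* and *lyz*, one marker per unwanted population. All should drop in the double positives, though related myeloid cells may persist. A small single-cell run can count those and reveal any macrophages left in the GFP-only fraction.

Unless this works, my table must be labeled "mpeg1.1-positive cells."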